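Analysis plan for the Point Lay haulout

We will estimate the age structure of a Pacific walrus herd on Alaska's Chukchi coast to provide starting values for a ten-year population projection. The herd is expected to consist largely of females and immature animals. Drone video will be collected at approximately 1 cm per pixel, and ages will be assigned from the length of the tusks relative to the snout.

**Frame selection.** Analysts will inspect many frames of each individual and calculate the ratio from the view closest to perpendicular. Accepting the first usable still would leave about a third of eight-class assignments liable to change on an equal or better view. It would also tend to understate the ages of animals placed at 4–15 years, presumably through undetected tusk tilt, and the projection would inherit that skew.

**Age groups.** The primary estimates will be the numbers aged 0–2, 3–5 and 6+, each divided by the total aged. At this level, only about one assignment in twenty differs between frames. Finer classes will be descriptive, since ratios at 4–5 and 6–9 years overlap substantially even in ideal views.

**Sensitivity.** Animals with just one usable frame will be flagged because they may inflate the 3–5 group. We will rerun the projection with 30% of flagged 3–5 animals transferred to 6+. That rate is only a rough guide, so we will also try lower and higher values. We will infer strong recruitment only if the conclusion survives these transfers.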